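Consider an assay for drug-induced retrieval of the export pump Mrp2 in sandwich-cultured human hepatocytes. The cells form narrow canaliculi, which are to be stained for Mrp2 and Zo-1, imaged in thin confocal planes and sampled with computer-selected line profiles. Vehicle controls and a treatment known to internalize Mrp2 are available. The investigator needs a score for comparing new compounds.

Most investigators would first measure brightness at the canalicular center. For Bsep in duct-ligated rat liver, however, junctional signal divided by nearby cytoplasmic signal discriminates better. That advantage may or may not carry over to cultured human cells.

Retain the 20–30 profiles per image with the most symmetric Zo-1 peaks and deepest valleys. First try Mrp2 in 0.5 µm windows on those peaks, divided by the sum of near (0.5 µm) and deeper (1 µm) cytoplasmic windows. Calculate center/cytoplasm and whole-profile variance alongside it. Screen with whichever best distinguishes the known treatment from vehicle while control cultures agree.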